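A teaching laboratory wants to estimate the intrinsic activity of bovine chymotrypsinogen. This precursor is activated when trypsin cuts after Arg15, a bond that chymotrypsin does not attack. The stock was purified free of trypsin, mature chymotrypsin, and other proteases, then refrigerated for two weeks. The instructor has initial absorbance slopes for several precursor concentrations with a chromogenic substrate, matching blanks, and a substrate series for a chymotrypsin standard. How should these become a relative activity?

Begin with the sources of product. Let E be total protein concentration, a the fraction converted to mature enzyme, and r the precursor's activity relative to that enzyme under the assay conditions. At substrate concentration S, fully mature protein would give the rate V = kcat × E × S / (KM + S). A mixture gives the blank-corrected rate v = V × [a + (1 − a) × r]. The observable ratio is therefore f = v / V = a + (1 − a) × r.

This ratio equals r only when a is much smaller than r. That condition can fail during storage if the mature enzyme activates its precursor, because each converted molecule then makes more. Human urokinase appears to behave this way even with the plasmin-resistant K158E substitution. This is the reason for holding it in 10 mM benzamidine and removing the inhibitor by size exclusion just before measurement.

Chymotrypsin, however, does not cut its precursor's activation bond, and this stock contains no trypsin. Nothing drives a upward, so f can be read as r in the ordinary way. Inhibited storage and a column before every session are unnecessary.

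First, subtract the matching blank from every slope, which removes spontaneous substrate hydrolysis.

Second, divide by the product's extinction coefficient and the path length to obtain rates in concentration per unit time.

Third, fit the standard's substrate series to the Michaelis–Menten equation. This gives KM, and dividing the maximum rate by the standard's concentration gives kcat.

Fourth, plot the precursor rates against E at fixed S and fit a straight line. Its slope m estimates v / E.

Fifth, calculate r = m × (KM + S) / (kcat × S), carrying through the uncertainties of both fits.

Finally, report r with the substrate, its concentration, the pH, and the temperature. If m cannot be distinguished from zero, use its upper confidence bound to state an upper limit on r.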